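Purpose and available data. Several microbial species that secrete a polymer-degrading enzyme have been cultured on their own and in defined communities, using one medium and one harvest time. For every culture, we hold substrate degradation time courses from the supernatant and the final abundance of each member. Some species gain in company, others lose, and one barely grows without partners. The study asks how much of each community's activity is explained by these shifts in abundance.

The central task is to calibrate every species' activity against its density. Accumulated enzyme can plateau, so scaling monoculture output per cell can overpredict for species that gain and underpredict for those that lose. Either error would resemble an interaction, and it can be enormous for a rescued poor grower.

1. We will convert time courses to rates, because fractions degraded are not additive. Mixed monoculture supernatants must give additive rates after allowing for dilution. Synergy or mutual destruction of enzymes would rule out this analysis.

2. Every species, including strong growers, will be grown alone to final densities spanning its monoculture and community counts, with starting substrate and harvest time fixed.

3. The dependent species will receive graded doses of partners' spent medium, starting around 1:40 to 1:10. We will remove enzyme by ultrafiltration, using a cutoff well below its mass, and verify that the filtrate is inactive. Different donors must yield one curve, or density alone does not determine output.

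4. We will fit Vᵢ(n) = uᵢn/(Kᵢ + n), where uᵢ is the plateau and Kᵢ is the half-saturation density, and compare it with a proportional fit. Evidence for saturation comes from few species and conditions, so it needs testing here. Per-cell scaling remains suitable well below Kᵢ.

5. We will compute P = ΣVᵢ(nᵢ,mix) and S = ΣVᵢ(nᵢ,alone), checking S against the summed monoculture measurements. That plain sum will remain our benchmark. It suffices when all members stay on their plateaus, and the curves may not predict better, although they let us isolate the effect of growth.

6. For observed activity O, we will report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. Both will be shown because they can partly cancel. Any attribution to regulation will be provisional, since calibration error also enters O − P, particularly for the rescued species.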